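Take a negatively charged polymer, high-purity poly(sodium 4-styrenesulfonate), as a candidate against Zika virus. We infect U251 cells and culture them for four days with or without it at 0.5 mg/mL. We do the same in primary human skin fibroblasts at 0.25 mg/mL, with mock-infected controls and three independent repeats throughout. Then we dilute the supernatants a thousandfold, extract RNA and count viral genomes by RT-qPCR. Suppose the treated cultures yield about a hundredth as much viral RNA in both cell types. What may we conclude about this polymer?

A hundredfold fall in viral RNA is about 6.6 cycles, so the first question is whether the polymer could cause that delay in the assay itself. Polystyrenesulfonate is a polyanion, like heparin, and can interfere with RNA extraction and inhibit reverse transcriptase and polymerase. In neat supernatant this would be a serious concern. The thousandfold dilution, however, leaves only 0.25–0.5 µg/mL before extraction, and binding and washing should remove much of that. Slight inhibition remains possible, but explaining the result would require a 99% loss of signal at both doses, which is unlikely after dilution and purification. Spiking viral RNA into diluted treated and untreated mock supernatants at extraction would confirm this cheaply.

Damaged cells could also release less virus. Yet this large, highly charged polymer crosses membranes poorly and is generally well tolerated, and high purity limits toxic contaminants. Toxicity sufficient to explain the result in two different cell types should be conspicuous in polymer-treated mock cultures, although a viability assay is needed to put a number on selectivity.

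The reasonable conclusion is that the polymer inhibits Zika virus multiplication in both cultures, lowering extracellular genome yield by about two logs at the tested concentrations. The primary fibroblasts show that the effect is not peculiar to a tumour line. Interference with attachment is plausible, but a four-day endpoint spans several rounds of infection and does not identify the affected step. Infectious titre, potency and usefulness in animals remain to be measured.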